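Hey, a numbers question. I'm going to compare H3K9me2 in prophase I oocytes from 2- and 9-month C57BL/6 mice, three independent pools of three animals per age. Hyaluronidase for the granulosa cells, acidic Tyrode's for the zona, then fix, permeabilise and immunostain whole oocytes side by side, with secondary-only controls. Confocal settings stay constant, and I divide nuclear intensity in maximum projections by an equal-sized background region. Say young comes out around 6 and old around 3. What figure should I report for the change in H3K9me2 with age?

Going from 6 to 3 gives an old-to-young ratio of 0.5, so your normalised signal has halved.

Before attributing that to H3K9me2, I'd ask whether old oocytes might just take up antibody less well. That would need an age-related barrier large enough to halve the nuclear signal relative to background. You have removed the granulosa cells and zona, which are the obvious barriers, and then fixed and permeabilised both groups side by side. Prophase I oocytes at comparable growth stages are also similar in size at these ages, so the antibody has about the same distance to travel. The secondary-only controls address nonspecific signal and don't test access, but there is little reason to expect anything like a twofold access difference in this preparation. I wouldn't discount or adjust the result for it.

Do name the quantity precisely. You are dividing by background, so a nucleus with no specific staining would score about 1. Subtracting that baseline would give 5 versus 2, a 60% fall in signal above background, but that is a different measure from the one you have defined. Either describes relative immunofluorescence, which isn't an absolute count of methylated histones.

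For the statistics, average the oocytes within each pool and use the three pool means per age as your replicates. Show those points and calculate the confidence interval from them.

I would report it as an approximately 50% decrease, or twofold reduction, in background-normalised nuclear H3K9me2 intensity in 9-month compared with 2-month oocytes (about 3 versus 6, with three independent pools per age).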